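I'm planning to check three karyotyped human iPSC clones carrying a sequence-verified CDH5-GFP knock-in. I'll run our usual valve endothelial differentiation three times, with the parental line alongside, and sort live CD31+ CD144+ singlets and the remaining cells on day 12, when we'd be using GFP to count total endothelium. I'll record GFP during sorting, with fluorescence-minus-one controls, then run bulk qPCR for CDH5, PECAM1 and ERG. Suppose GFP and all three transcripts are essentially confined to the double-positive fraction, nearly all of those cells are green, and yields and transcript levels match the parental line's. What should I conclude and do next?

That result would answer the main ways this reporter could miscount. Silencing or slow GFP maturation would leave a sizeable share of double-positive cells dark, yet nearly all would be green. Leaky expression would put GFP in the remaining cells, where you would have found essentially none.

The concern most specific to valve endothelium is that a CDH5 reporter counts well only while cells keep their identity, and these cells can undergo mesenchymal transition. Stable GFP can outlast VE-cadherin, so former endothelial cells could still be counted. However, they would appear as green cells outside the double-positive gate, and you are looking for those in the actual protocol on the day of use. The reverse risk is endothelium with little surface CD144, whether through its biology or through dissociation, escaping the gate. That should leave PECAM1 and ERG transcripts in the remaining fraction. Bulk qPCR could hide a rare population, but probably not one large enough to alter a total count materially.

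Finding CDH5 and PECAM1 in cells sorted for their proteins is partly circular, but ERG gives you evidence independent of the sort. Damage from the insertion also looks unlikely to matter, given surface CD144 and parental yields and transcript levels, while agreement across three clones and three differentiations argues against a lucky clone or run. None of these markers establishes valve identity, but counting total endothelium doesn't require that.

You could conclude with good confidence that GFP faithfully reports total endothelium on day 12 of this differentiation, with no detectable effect of the knock-in on yield or the markers tested. Run the validation as planned and, if it comes out as you describe, start using GFP for your day 12 counts without further experiments.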